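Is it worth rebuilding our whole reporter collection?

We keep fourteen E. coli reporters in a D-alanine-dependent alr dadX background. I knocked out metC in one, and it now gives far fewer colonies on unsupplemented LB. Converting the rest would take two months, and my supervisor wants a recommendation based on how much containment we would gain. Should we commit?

Check that the gain holds on osmoprotective plates first. LB can miss most D-alanine escapees, probably because their weak walls rupture, and the advantage of deleting metC can shrink or vanish once they survive.

Mix equal volumes of two separately autoclaved solutions: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Spread the same washed, independent cultures of both strains on this and on LB, using plates with 200 µg/mL D-alanine for viable counts. Incubate at 37°C until counts settle, and confirm colonies on their original selective medium.

Divide confirmed escapees by viable cells plated, then calculate the ratio between strains on each medium, with confidence intervals. Give your supervisor each strain's highest frequency. Few backgrounds have been examined, so let your own plates guide you.

If the advantage disappears, test persistence under your working conditions before dropping the idea. Rich media repress metC, so the deletion may still help where methionine is scarce.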